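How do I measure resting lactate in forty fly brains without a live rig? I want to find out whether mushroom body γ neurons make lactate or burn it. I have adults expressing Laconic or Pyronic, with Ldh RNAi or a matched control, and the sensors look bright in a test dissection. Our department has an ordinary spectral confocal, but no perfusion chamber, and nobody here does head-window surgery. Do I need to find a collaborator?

Best answer: You can do this yourself on fixed brains. People often assume that fixation ruins the measurement because metabolites escape and the sensor is crosslinked. However, relative differences remain detectable after brief cold fixation, possibly because the sensor is held in its prior conformation. Fixing also lets you sample everything at one circadian time.

1. Dissect knockdowns and controls in PBS. Keep the interval before fixation short and the same for both.
2. Fix in ice-cold 4% paraformaldehyde. Pick one time between 30 and 45 minutes and use it for every brain.
3. In parallel, bathe fresh Laconic brains in 40 mM lactate or PBS alone, then treat them exactly like the samples.
4. Rinse and mount everything in the same medium. Use the sensor's own fluorescence, without antibody staining. For an overnight wait, darkness at 4°C is reasonable, provided your bath controls are stored that way too and still differ.
5. Excite near 458 nm, collect donor and acceptor emission, and correct the background by linear unmixing.
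6. Outline γ and α lobes separately, since merging them can hide a local effect. Calculate R = YFP/CFP, with one value per brain for each lobe type. Both sensors lose FRET on binding, so higher R means less metabolite.
7. Examine the bath controls first. Lactate should lower R. The size of that drop against the scatter helps you judge whether forty brains will be enough. Without a drop, a null result tells you nothing.
8. Compare genotypes, and then repeat with your Pyronic flies.

Expect knockdown to raise Laconic R and lower Pyronic R in γ lobes, where Ldh is enriched, and to leave α unchanged. Opposite shifts in sensors that share fluorophores argue against an optical or fixation artifact. Less lactate and more pyruvate would suggest that resting γ neurons use Ldh to make lactate.

The evidence is thin and confined to adult mushroom bodies, so keep those controls. You will get the direction of a difference, but not concentrations, and fixation may reduce its size. For dynamics or flux, you would still need live imaging.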